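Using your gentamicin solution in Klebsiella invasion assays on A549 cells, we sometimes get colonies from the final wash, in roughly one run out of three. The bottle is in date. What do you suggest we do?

Most likely, some extracellular bacteria are escaping a marginal gentamicin step. I'd try these in order:

1. Reduce the load, since clumps and dense inocula survive better. Use a well-dispersed log phase culture at a fixed MOI, and wash three times before treatment.

2. Use freshly diluted gentamicin at 100 µg/mL for 60 to 90 minutes, covering the well walls that the inoculum touched. Use fresh medium, since acidity weakens it.

3. Check your strain's MIC, as resistance is common in Klebsiella. If it's high, switch to amikacin after confirming susceptibility.

Run a bacteria-only tube alongside, washing out the drug before plating. Survivors indicate incomplete killing. If it's sterile, suspect infected cells detaching into the wash, so rinse more gently and lower the MOI.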